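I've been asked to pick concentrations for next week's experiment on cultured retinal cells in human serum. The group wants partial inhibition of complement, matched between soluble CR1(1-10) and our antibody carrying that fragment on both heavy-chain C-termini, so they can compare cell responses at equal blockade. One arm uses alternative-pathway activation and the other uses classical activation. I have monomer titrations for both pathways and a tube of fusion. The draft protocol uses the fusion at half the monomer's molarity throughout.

I need a separate conversion factor for each pathway first. I'll titrate both proteins together at the experiment's serum dilution and divide monomer IC50 by fusion IC50, in moles of intact protein. I expect about two for classical but roughly 6-12 for alternative, probably because tethered units bind clustered C3b together. Simply halving would then make the alternative arm's fusion dose three to six times too high. I'll divide each monomer dose by its own measured ratio, then verify equal inhibition on the cells, since their surface may change the gain.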